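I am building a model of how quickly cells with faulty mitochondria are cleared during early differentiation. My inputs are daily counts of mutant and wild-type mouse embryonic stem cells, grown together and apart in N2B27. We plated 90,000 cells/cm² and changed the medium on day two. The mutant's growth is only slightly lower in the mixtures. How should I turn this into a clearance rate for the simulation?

Such counts reflect proline supply as well as fitness, because clearance needs proline to suppress the mutants' protective stress response. Your crowded wells probably depleted it, so a fitted rate could be much too low. Collect new counts near 20,000 total cells/cm², with matched monocultures and daily changes of medium containing 0.2 mM proline. Then fit the decline in ln(mutant expansion together / mutant expansion apart) from around day three. Not every lab finds that crowding protects, so also test half and twice that density before fixing the parameter.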